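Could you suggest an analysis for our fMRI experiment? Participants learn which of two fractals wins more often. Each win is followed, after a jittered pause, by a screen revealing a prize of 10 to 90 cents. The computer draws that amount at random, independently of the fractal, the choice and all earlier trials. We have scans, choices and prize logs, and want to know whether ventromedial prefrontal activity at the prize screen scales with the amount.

The standard approach is to regress activity on value, which can mislead when that value is learned and rises together with confidence in the choice. Your prizes are drawn independently, so confidence cannot systematically follow their size, and you need no confidence ratings.

Go ahead with the ordinary general linear model. Include fractal, response, feedback and prize events, and modulate the prize event by its mean-centred amount. Average that coefficient within an independent ventromedial prefrontal mask, then test it against zero across participants. A reliably positive slope means activity scales with prize size.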